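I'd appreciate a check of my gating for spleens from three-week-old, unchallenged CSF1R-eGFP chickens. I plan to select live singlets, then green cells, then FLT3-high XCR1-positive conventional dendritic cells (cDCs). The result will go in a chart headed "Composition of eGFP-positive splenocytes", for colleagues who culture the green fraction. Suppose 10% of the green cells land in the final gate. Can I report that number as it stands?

Gating on eGFP first has a flaw when the goal is a total cDC count, because some splenic cDCs in this line have little or no signal and get left out. Your chart, however, describes eGFP-positive cells and says so. A cDC that isn't green belongs in neither its numerator nor its denominator, so your gate order is right.

You can proceed as planned.

1. Label the splenocytes with anti-FLT3 (ROS-AV184, 0.1 µg/ml) together with XCL1-AF647 (0.2 µg/ml) for XCR1, keeping them on ice for 30 minutes.
2. Wash off the excess and use goat anti-mouse IgG1-PE, diluted 1/2000, as the secondary antibody.
3. Following a final wash, add SYTOX Blue at 1/4000 from a 1 mM stock. Dead cells can bind XCL1 even when they have no XCR1, so gate them out along with doublets.
4. Draw the eGFP-positive gate using wild-type splenocytes to show the background. Match it as closely as you can to the gate your colleagues use to collect their cells.
5. Within that gate, plot FLT3 against XCR1 and select the FLT3-high XCR1-positive cluster. Fluorescence-minus-one controls will help you confirm the boundaries. Keep the FLT3 requirement high, because some macrophage-like cells stain weakly and would inflate the answer.
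6. For each bird, divide the events in this cluster by all live eGFP-positive singlets and multiply by 100. Show the individual values as well as their average.

A reading of 10% would mean that one green splenocyte in ten is a cDC, which is just what someone putting that fraction into culture needs to know. Adding an allowance for non-fluorescent cDCs would make the figure wrong, since those cells are outside the fraction they collect. Keep your gates and report the value unadjusted, as "cDCs as a percentage of live eGFP-positive splenocytes".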